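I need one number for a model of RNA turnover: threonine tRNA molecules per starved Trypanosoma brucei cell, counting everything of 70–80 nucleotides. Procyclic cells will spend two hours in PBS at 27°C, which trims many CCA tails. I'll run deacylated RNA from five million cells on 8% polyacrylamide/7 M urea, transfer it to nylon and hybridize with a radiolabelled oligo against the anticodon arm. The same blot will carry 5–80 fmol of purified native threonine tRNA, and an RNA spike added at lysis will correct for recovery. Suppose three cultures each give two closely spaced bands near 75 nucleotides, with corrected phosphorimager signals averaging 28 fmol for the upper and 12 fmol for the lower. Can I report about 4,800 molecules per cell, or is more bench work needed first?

Let's first decide which signal belongs in the count. Two closely spaced bands near 75 nucleotides are what we expect when some molecules have lost part of their CCA tail. Charged tRNA could also give a doublet, but we have deacylated the sample. We don't need to prove the identity of each end, because both bands fall inside your 70 to 80 nucleotide definition, and trimming leaves the probe's binding site intact. We therefore add them.

Next we ask whether signal converts fairly into amount. Anticodon arm modifications can weaken hybridization, which would matter if we calibrated against an unmodified transcript. Our standard is native tRNA, so it should carry comparable modifications, and nothing here suggests that two hours in PBS has changed them enough to matter. It also shares the transfer and hybridization with the samples. Both 12 and 28 fmol lie within the 5 to 80 fmol standards, phosphorimaging has a wide linear range, and the spike added at lysis covers extraction losses.

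Could we be counting the wrong molecules? Halves and substantially longer precursors would run elsewhere, and a second band at the expected trimmed size gives us no particular reason to suspect an unrelated tRNA. Threonine does have several isoacceptors, so, as with any northern, the count refers to those represented by the probe and standard. That is a matter of describing the measurement accurately.

The total is 40 fmol, which at about 602 million molecules per fmol gives 24.1 billion molecules. Dividing by five million cells gives about 4,800, and three cultures provide reasonable replication for a model input.

We can be confident in reporting about 4,800 molecules per starved cell without more bench work. Give it as the sum of both bands, with the spread among cultures and the probe sequence.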